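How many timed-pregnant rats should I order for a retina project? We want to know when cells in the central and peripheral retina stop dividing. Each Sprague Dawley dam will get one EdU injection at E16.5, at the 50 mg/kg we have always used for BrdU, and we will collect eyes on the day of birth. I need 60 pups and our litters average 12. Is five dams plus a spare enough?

Change the dose to 25 mg/kg before you order. EdU is more toxic than BrdU and can damage cells as they go on dividing. Above roughly 25 mg/kg, one injection can leave a rat with fewer pups at term, so your average of 12 may not apply. Doses of 10 to 25 mg/kg have little effect on litter size and still label neurons clearly.

Then find the smallest number of pregnant dams, n, for which n × m − 1.645 × s × √n reaches 60. Here m is the mean treated litter size and s is its standard deviation. Assuming m stays at 12 and s is 3, six dams fall just short of roughly 95% assurance, so plan for seven.

The dose threshold is approximate, and you should confirm the signal in retina yourself. Bring in a couple of dams first, compare their live births with your records, and stain some eyes. If nuclei are faint, work on the click reaction first. If they are bright but litters are small, move toward 10 mg/kg.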